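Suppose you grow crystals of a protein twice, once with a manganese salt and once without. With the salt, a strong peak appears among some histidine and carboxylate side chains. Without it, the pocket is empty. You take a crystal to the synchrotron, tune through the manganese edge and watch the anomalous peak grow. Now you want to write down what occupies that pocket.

So far, you know only that some of it is manganese. Zinc that nobody added generally binds these ligands more tightly, and it may dominate even though the pocket needs your salt. So record a fluorescence spectrum, and measure the site on both sides of the edges of zinc and every other metal you see. For zinc, use 9.60 and 9.70 keV. Scale each map's peak to the protein's sulfurs, and look for jumps. If two elements jump, report a mixture. How often this happens is uncertain, so check your own crystal.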